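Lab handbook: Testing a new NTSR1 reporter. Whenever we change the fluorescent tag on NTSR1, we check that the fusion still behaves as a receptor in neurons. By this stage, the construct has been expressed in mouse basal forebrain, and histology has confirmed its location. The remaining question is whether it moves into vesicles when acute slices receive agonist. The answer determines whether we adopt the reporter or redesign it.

1. Cut 250 μm slices in carbogenated sucrose solution at 4 °C to limit damage.
2. **Include 1 μM SR48692 during recovery (30 minutes, 33 °C) and all room-temperature holding.** This step matters most. Without the reversible antagonist, peptide probably released during cutting can pull receptors off the surface, making a good reporter look mislocalized and unresponsive.
3. Remove the antagonist only at imaging, and photograph the baseline in drug-free ACSF at 31–34 °C. A few puncta are normal, so every slice needs its own starting value.
4. Add 10 μM PD149163 and image every 15 minutes for an hour. This strong stimulus works despite carried-over antagonist, but do not rank reporters by onset speed.
5. Run untreated and permanently blocked slices, whose steady or slightly falling counts show that a rise requires receptor activation.
6. Wash longer before rejecting a sluggish reporter with crisp membrane labeling, since blocker may remain.
7. On first use, also stimulate unprotected slices to measure the benefit. The evidence is sparse and comes from midbrain.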